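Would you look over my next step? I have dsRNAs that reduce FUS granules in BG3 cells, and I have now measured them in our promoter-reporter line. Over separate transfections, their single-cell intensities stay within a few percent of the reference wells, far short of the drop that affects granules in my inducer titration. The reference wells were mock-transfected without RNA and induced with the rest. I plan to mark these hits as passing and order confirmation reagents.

Mark them as passing. I would hesitate if your reference were an unchecked "non-targeting" dsRNA, because an off-target match can depress the reporter and make equally depressed hits look harmless. Your mock wells contain no added RNA, so that cannot have happened, and the ratios need no adjustment. Your titration also shows that the remaining differences are too small to explain the loss of granules. Order a non-overlapping dsRNA for each gene, and keep those that again reduce granules while preserving reporter intensity.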